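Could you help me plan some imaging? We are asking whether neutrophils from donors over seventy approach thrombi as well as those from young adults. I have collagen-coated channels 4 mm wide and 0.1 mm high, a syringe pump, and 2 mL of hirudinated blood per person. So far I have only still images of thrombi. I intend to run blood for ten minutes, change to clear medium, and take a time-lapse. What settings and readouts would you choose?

Drop the change of medium and keep whole blood running through the last frame. Finished thrombi are not enough to guide neutrophils. Removing blood or halting the pump slows healthy cells and erases their upstream bias, so both age groups could appear impaired.

Coat with 0.2 mg/mL fibrillar collagen. Add 1 µM DiOC6 and 2 µg/mL Hoechst to the blood so you can image without washing, and use it within three hours. Set wall shear γ to 100 s⁻¹. With your width w and height h, Q = γwh²/6 gives 40 µL/min, so load 1.2 mL plus dead volume. Allow ten minutes for thrombi to form, then film for twenty at that rate.

Segment the thrombi repeatedly as they enlarge. For crawling cells, report speed, heading and distance from cell center to thrombus edge, comparing each donor's distances with equally many randomly placed tracks of matching length and speed.

Confirm upstream bias and proximity in your young donors first, although an occasional healthy donor will lack clear proximity. If they generally lack direction, inspect flow, shear and thrombus growth.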